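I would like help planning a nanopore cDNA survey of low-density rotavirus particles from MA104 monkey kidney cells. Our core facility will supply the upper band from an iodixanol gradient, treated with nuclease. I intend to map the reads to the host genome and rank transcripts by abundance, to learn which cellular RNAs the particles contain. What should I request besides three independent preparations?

Request three uninfected preparations too. Each should start from the same number of cells, undergo every purification and digestion step, and be collected at the upper band's position, even if nothing is visible there.

The reason comes from reovirus in mouse L929 cells, where host RNA persists through organic extraction, CsCl banding and benzonase even without capsids. Your cells and gradient may behave differently, and these mocks will tell you. An abundance ranking alone cannot distinguish contents from accompanying material.

Sequence both sets alike and test each gene for enrichment in band over mock. An eightfold minimum with adjusted p < 0.01 is a reasonable opening choice, though the low-count filter must suit your nanopore depth. Follow up hits by RT-qPCR on equal fraction volumes, since read proportions do not measure amounts and can conceal unselective packaging. Also sequence whole-cell RNA from both conditions, because a transcript induced by infection could pass as cargo.

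Book the six preparations together, and build your shortlist from the transcripts that rise above their mocks.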